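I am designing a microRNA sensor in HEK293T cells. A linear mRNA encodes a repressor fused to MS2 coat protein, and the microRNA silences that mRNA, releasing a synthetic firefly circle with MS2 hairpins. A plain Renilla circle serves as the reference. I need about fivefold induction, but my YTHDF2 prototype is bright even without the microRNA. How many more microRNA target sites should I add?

Tethered proteins can silence a circle even when their usual substrate is missing, so change your repressor first. Maximum induction is about one divided by the fraction of output left under repression. If YTHDF2 leaves over half, extra sites cannot even give twofold. CNOT7 or DCP1A, despite their links to tails and caps, may leave a tenth, allowing about tenfold. Fuse each to the coat protein and divide its firefly/Renilla ratio, without microRNA, by that of Flag-MCP. The supporting evidence is limited, so confirm a value comfortably below 0.2 before tuning sites.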